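Counting fluorescent cells is supposed to show how well a vector delivers DNA. However, a vector encoding a dimmer protein gives fewer positives, probably because weak expressers blend into the cells' natural glow. Its delivery may be just as good.

In general, a count can change with something besides the process under test.

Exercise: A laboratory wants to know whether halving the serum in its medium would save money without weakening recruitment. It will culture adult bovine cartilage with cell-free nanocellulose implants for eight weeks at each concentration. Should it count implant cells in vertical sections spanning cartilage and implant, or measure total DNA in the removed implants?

Solution: Changing the medium could shift a second influence on cell number, and whichever group has more of it will seem superior. Recruitment corresponds to delivery, and surface erosion to brightness. Cartilage that erodes in culture apparently sheds chondrocytes onto the implant, so the less protective medium could look better. Whether serum level does this is unknown, and the erosion effect varies between laboratories.

Reporters can be made identical, but erosion has to be observed, so choose sections. For each, record implant cells and a blinded erosion grade, from 0 for a smooth articular surface to 3 for its complete loss. Include fresh explants as a baseline, and check whether counts track grades. Accept the cheaper medium if counts hold up without greater erosion.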